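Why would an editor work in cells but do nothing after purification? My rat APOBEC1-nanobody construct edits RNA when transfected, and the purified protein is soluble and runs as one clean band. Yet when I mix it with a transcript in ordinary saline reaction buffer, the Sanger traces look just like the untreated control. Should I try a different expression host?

Blank traces like these often arise when sound protein meets too much salt. Whatever it tolerates inside cells, the purified fusion can fall below Sanger detection at 75 mM NaCl, or when cooled to 25 °C. Before changing hosts, repeat overnight at 37 °C with about 20 mM NaCl in total, including storage-buffer carryover. Success means minor T peaks of around 25%. Save cold saline for keeping the enzyme paused during binding and washing. Not every lab finds this sensitivity, so include 50, 75 and 150 mM tubes to check yours.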